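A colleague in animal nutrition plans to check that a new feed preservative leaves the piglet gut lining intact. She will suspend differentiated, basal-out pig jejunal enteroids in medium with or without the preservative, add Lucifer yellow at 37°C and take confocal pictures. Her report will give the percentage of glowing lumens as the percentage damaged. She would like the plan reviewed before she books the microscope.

This count could condemn healthy enteroids. Their human counterparts accumulate Lucifer yellow behind intact junctions, although findings vary among labs and pig cultures need their own check.

She should load untreated enteroids, wash them three times in dye-free, calcium-containing medium and follow luminal brightness at 37°C. A parallel loaded sample should receive 2 mM EDTA for 30 minutes to open the junctions. If the glow persists until EDTA releases it, she should judge the preservative by dye retention. If controls stay dark in dye and fill only after EDTA, her original count can go ahead.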